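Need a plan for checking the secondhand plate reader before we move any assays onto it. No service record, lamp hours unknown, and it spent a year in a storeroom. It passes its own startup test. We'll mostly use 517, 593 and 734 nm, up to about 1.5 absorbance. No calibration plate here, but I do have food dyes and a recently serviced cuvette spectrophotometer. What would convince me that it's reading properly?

I'd trust it if it is linear, uniform across the plate and proportional to the spectrophotometer at all three wavelengths. Allow half a day.

1. Check for dust, confirm any filters match your wavelengths, and warm it up for 30 minutes.
2. Use red dye at 517 nm and blue at 593 nm. Food dyes barely absorb at 734 nm, so use copper sulfate (about 0.3 M for the top standard) or ABTS radical, read promptly on both instruments.
3. Read six dilutions spanning 0.1 to 1.7 in triplicate, at 200 µL per flat-bottomed well. Blanked readings should be about 0.55 to 0.6 times the 1 cm values, with the ratio constant within about 3%. Dilute the strongest for the cuvette and multiply back.
4. Fill a plate with one solution near 1.0 and aim for a CV below 2%. Rotate it 180 degrees and reread. Patterns that follow the wells come from pipetting or the plate, while the rest belong to the reader.
5. Reread dye and water ten times over 30 minutes, looking for drift below 1% and blanks steady within 0.003.

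Noise or drift suggests the lamp, while one bad wavelength suggests an aged filter or wavelength error. If only the top end flattens, work below it. If everything passes, run one real assay on both instruments and keep the results as your baseline.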